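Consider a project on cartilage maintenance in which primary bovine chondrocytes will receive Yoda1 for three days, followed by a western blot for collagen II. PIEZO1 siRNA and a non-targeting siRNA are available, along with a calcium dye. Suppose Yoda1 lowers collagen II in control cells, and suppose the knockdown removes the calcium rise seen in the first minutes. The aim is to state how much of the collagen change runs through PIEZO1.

A hasty answer of "all of it" would treat a measurement made over minutes as if it covered three days. To see what is missing, consider how each reading is produced.

The dye reports whether enough calcium enters, soon enough, to be detected. The band reflects everything the compound does to the protein's production and removal throughout treatment. Because siRNA rarely clears all of its target, a little remaining channel might escape the dye and still move the band. Yoda1 might also act on something else. Either way, a zero in the first reading does not force a zero in the second.

The two do come apart in pooled PIEZO1 knockouts of MDA-MB-468 breast cancer cells in low serum, where the calcium response goes but vimentin and E-cadherin protein changes are only partly reversed. In mouse pancreatic stellate cells, by contrast, even four-day effects are lost or much reduced without the channel. Results vary among labs, so chondrocytes need their own test.

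Set up both siRNA groups side by side, split each between vehicle and the working dose of Yoda1, and measure collagen II on day three. Using normalized band intensities, define two responses:

C = Yoda1 minus vehicle in non-targeting cells.

K = Yoda1 minus vehicle in knockdown cells.

Each group needs its own vehicle because knockdown could shift the baseline. The control response can now be written as C = (C − K) + K. The first term is what depleting PIEZO1 eliminates, and only that is credited to the channel. The calcium reading appears in neither term.

If K is indistinguishable from zero and clearly differs from C, report dependence. If K is smaller but persists, report partial reversal and leave K unassigned. Before calling it off-target, try validated null clones where the cells can be cloned, and see whether they still respond. For this project, measure K and report C − K.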